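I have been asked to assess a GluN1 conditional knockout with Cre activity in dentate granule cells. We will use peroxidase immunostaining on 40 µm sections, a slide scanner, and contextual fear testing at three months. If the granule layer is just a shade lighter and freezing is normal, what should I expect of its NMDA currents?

Both measures could level off well short of a full receptor complement, leaving room for unseen loss. I remember that platelets look normal after losing much of their pulling force, probably because shape demands little myosin activity. Here, amplified colour from surviving cells could similarly make me overrate the layer's function.

With chromogenic mRNA staining in CA1, sparse evidence says that about half the neurons can lack currents despite near-normal colour and behaviour. For this stain and region I can only suspect substantial mosaic deletion. I'll patch granule cells from several knockouts and floxed controls, without magnesium and with glycine and GABA blockers, and count how many active cells lack slow, D-AP5-sensitive events in 20 µM NBQX.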